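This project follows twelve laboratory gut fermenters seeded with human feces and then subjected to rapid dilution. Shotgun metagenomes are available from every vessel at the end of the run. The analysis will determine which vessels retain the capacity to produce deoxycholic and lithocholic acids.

Detection of baiE will determine each call. Finding baiG or baiI will add confidence, but their absence will not exclude production. Agreement among baiA, baiB, baiCD, baiF and baiH will never suffice, because all five can occur in short bowel stool containing almost no secondary bile acids.

To limit false negatives, references will span Clostridium scindens, uncultured Oscillospiraceae, Dorea AM58-8 and Eubacterium c-25. We will not substitute looser matching, which can capture baiE-like genes outside complete operons. Because supporting evidence is sparse, we will check calls against effluent bile acids.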